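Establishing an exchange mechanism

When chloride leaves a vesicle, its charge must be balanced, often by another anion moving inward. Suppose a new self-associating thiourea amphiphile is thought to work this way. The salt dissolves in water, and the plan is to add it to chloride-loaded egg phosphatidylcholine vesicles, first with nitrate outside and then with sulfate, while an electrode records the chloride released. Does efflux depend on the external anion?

An efflux trace can depend on the solvent that delivers the compound. In POPC vesicles, urea-carboxylate salts derived from leucine and phenylalanine give modest chloride/nitrate exchange from DMSO stocks, whereas plain-water stocks are reported to give no significant transport. Findings vary among laboratories, so the effect must be checked for a new thiourea.

This matters because the sulfate test looks for a loss of signal. Sulfate is strongly hydrated and hard to carry, so an exchanger slows when it replaces nitrate. If an aqueous stock gives flat traces in both media, the comparison reveals nothing about mechanism.

1. Prepare one batch of chloride-loaded vesicles. Exchange portions into nitrate and sulfate buffers, matching pH and osmolality to the interior.
2. Make 5 mM stocks in DMSO, plain water and 95:5 water/ethanol. Examine each for undissolved solid.
3. Establish a signal in nitrate using the DMSO stock, beginning at 10 mol% relative to lipid. If necessary, add a larger volume of the same stock. Finish each run with detergent to define complete release.
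4. At a dose giving clear efflux, run all three stocks in triplicate. Subtract blanks containing the same volume of the corresponding solvent.
5. Keep DMSO unless an aqueous stock performs at least as well. DMSO does not make every compound active, and if all three are flat there is no signal on which to base a sulfate test.
6. Repeat in sulfate with the chosen stock, the same dose and fresh blanks, calibrating the electrode in that medium.
7. Report the stock solvent and concentration with both sets of traces.

For this thiourea, proceed to sulfate once nitrate gives clear efflux, and take a marked drop under identical dosing as support for anion exchange.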